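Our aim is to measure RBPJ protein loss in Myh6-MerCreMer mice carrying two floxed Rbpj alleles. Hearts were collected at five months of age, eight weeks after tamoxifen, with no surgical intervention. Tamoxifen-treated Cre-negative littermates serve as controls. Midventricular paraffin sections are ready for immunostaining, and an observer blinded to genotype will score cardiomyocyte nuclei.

Nuclear signal arises only where an antibody recognizes the form of RBPJ present. T6709 appears to recognize the Notch-activated state, leaving quiet adult hearts almost unstained even with RBPJ intact, which would conceal our genotype difference. We will therefore detect total RBPJ with rabbit monoclonal D10A4 (Cell Signaling). Loss will equal one minus the ratio of knockout to control positive fractions, provided non-myocytes remain stained.

Since outside results with T6709 conflict, the scorer will first verify the distinction by examining serial control sections stained with each clone.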